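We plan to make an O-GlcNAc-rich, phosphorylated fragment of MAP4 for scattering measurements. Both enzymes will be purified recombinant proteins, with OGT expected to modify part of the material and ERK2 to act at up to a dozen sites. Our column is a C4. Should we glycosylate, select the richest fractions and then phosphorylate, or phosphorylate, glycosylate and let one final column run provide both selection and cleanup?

People usually worry that sugar installed early will be removed during the kinase incubation, but your purified enzymes avoid the O-GlcNAcase that an extract would bring. I would look instead at how many kinds of molecule reach the column in each scheme. A modest shift is easy to exploit when everything starts from the same retention time. When an earlier reaction has produced a range of retention times, shifted members of one kind can land on unshifted members of another.

A dozen partly filled phosphorylation sites offer ample scope for that. Your second scheme could yield clean protein with no more sugar than the crude mixture. This happens with tau on C8, where O-GlcNAc enrichment works before phosphorylation and is undetectable after it, probably through such overlap. Tau also loses little by receiving phosphate last, since prior phosphorylation aids OGT only about 1.4-fold and ERK2 is largely indifferent to the sugar. None of this is established for your fragment on C4.

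I would provisionally choose your first scheme and test both halves on a small scale. Run glycosylated fragment, with and without phosphate, through a shallow gradient, and measure sugar per protein in narrow fractions. A usable separation should show a trend across the peak. Then give ERK2 enriched and unglycosylated fragment side by side, dividing each mass gain by 80 Da. If the unphosphorylated fragment enriches and the phosphate counts agree, scale up by glycosylating, fractionating, recycling the poor fractions, and phosphorylating last.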